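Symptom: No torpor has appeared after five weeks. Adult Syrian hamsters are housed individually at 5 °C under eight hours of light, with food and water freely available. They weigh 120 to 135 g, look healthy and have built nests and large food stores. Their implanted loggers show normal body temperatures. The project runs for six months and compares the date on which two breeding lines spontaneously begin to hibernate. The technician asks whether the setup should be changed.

Most people would check the thermostat and light timer and keep waiting, and that is correct here. Well-fed hamsters commonly take around three months to start, so five uneventful weeks are normal. Abundant food becomes a problem when a project needs torpor quickly, and a stepped reduction after cold acclimation can then bring onset forward to about one month. This project measures spontaneous onset, however, and imposing a shortage would alter the very date being compared. Continue the feeding, logging and welfare checks, and record each animal's first bout when it comes.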